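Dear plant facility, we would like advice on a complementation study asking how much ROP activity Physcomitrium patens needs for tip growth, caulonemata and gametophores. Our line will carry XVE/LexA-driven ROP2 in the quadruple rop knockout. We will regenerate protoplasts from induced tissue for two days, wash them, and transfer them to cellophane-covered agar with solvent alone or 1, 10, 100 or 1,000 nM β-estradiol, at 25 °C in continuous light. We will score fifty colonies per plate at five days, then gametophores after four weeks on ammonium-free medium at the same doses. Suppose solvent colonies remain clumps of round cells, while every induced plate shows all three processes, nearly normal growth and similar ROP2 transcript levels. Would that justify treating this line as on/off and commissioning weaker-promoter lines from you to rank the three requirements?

An on/off line would jump from no rescue to full rescue with no usable expression levels between. The proposed result shows only two states, so the issue is whether the experiment could have revealed intermediate ones.

Estradiol or ROP2 protein carried over from induced tissue could support early growth at every dose. However, the solvent colonies share that history and remain round, which excludes both carryover and promoter leak as sufficient explanations. Scoring only well-grown colonies could conceal partial rescue, but would hardly produce nearly normal growth across whole plates. The transcript assay could look falsely flat if it detected genomic DNA or residual RNA from the disrupted locus, yet growth independently shows the same plateau.

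Saturation fits everything. Transcript abundance reports the output of activated XVE, and once the receptor or its target promoter is saturated, extra hormone becomes invisible. XVE uses an estrogen receptor binding domain with typical affinity around or below the nanomolar range, and protonemata one cell thick sit above a large, continuous reservoir of hormone. Even 1 nM could therefore be near maximal. A fully graded line would then give exactly this result, with all three thresholds lying in the untested interval between zero and 1 nM. Weaker promoters would take months to reach expression levels that dilution might supply.

The result would therefore not justify calling the line on/off or commissioning replacements yet. That judgement is firm, while a usable graded range is likely but unproven. Repeat the experiment with solvent and 1, 3, 10, 30, 100, 300 and 1,000 pM estradiol, scoring the three processes against ROP2 transcript. Grow the starting tissue at 1 nM, since carryover that was negligible before could distort picomolar doses.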